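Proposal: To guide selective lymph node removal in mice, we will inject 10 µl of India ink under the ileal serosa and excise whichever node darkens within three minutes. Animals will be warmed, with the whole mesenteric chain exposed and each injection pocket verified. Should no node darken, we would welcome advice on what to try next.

Review: A node hidden from view would be most readers' first thought, but you expose the entire chain.

My concern is that the operation waits on a substance whose ability to make the journey is taken for granted. When an indicator cannot leave its starting point, every attempt is negative, however skilful. India ink behaves that way in the mouse gut wall, sitting in a correct pocket without visibly draining. You could spend animals refining a sound injection, or exclude them as anatomical variants.

Change the ink first, and preferably from the outset. Chinese calligraphy ink (AMI works) remains compact yet marks the node in seconds. Although both inks contain carbon, they cannot be swapped, for reasons still untested. Graphite won't drain either, and 2% Evans or Chicago blue spreads enough that you might remove the wrong node. Inject 10 µl of the calligraphy ink as supplied, require a dark vessel and node within a minute, and follow that vessel before cutting. It should lead to the most distal of the four small-intestinal nodes.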